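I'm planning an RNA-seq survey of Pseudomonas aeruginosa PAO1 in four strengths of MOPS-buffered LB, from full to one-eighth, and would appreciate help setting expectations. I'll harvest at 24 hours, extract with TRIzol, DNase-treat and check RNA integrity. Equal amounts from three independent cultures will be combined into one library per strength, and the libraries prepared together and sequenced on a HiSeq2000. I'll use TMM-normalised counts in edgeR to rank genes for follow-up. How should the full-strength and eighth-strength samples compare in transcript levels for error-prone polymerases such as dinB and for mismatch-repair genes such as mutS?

RNA-seq measures each transcript's share of the RNA, and a library pooled from equal amounts approximates the average of its three cultures. Could pooling or library bias create a false difference between strengths? Length and GC effects largely cancel when you compare the same gene across libraries prepared together, and TMM corrects for composition. Pooling favours neither condition, so it suits a ranking. It does hide culture-to-culture variation, so rank by fold change among well-counted genes, using an assumed dispersion in edgeR.

Biologically, starvation tends to favour error-prone DNA synthesis while reducing investment in replication-linked repair. My expectation is therefore higher dinB and lower mutS at one-eighth strength than at full strength, with imuB and dnaE2 likely to follow dinB if the SOS response is induced, and mutL perhaps following mutS.

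Expect modest shifts, roughly twofold as a guess, and treat the direction as likely rather than certain, because the full-strength cultures will also be in stationary phase by 24 hours. A graded trend through the two intermediate strengths would mark your best candidates for follow-up.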